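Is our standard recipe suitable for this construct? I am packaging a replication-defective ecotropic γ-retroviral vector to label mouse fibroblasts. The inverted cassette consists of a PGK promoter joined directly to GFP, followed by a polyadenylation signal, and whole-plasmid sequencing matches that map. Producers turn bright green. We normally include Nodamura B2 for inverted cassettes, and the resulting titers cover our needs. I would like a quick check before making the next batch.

Yes, go ahead with B2.

It becomes a potential liability when a vector already prevents double-stranded RNA, using an intron whose antisense polyadenylation signal stops the inverted transcript just after it starts. There B2 has nothing left to rescue and can lower γ-retroviral titer.

Your promoter is joined directly to GFP, and the polyadenylation signal comes after the coding region. The whole reporter is therefore transcribed against the genome, as your bright producers confirm. Those RNAs can pair, which is the circumstance in which B2 is useful. Expect it to restore part of the lost yield. Since that gives you enough vector, there is no need to redesign anything.

Transfect your transfer, packaging, envelope and B2 plasmids in the usual amounts and harvest on your normal schedule. Titer on fibroblasts at a dilution leaving under 20% green, taking TU/mL as green fraction × cells plated ÷ supernatant volume in mL. Then use that figure to set your labeling dose.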